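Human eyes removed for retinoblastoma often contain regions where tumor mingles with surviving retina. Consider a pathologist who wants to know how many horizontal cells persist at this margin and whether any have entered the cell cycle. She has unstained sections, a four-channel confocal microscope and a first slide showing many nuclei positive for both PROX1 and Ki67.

Identity must be established within each cell, because cone-like tumor cells can express PROX1 and other horizontal markers, mimicking dividing neurons. Mapping tumor on another slide cannot separate intermingled cells. Combine DAPI, Ki67, PROX1 and CRX on one section, checking that CRX labels tumor and spares horizontal cells in uninvolved retina. Set double-positive cells aside, and calculate the Ki67-positive fraction among PROX1-positive, CRX-negative candidates. Evidence in patients rests on transcripts, so measure the overlap directly by dividing PROX1-positive, CRX-positive cells by all PROX1-positive cells.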